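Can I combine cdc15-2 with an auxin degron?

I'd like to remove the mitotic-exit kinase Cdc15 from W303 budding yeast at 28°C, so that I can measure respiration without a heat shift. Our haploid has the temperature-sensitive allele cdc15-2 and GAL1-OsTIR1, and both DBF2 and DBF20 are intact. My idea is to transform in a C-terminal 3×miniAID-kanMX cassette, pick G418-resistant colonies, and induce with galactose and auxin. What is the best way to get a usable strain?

**Best answer**

Find out whether the tagged allele supports life before relying on a haploid transformation. In W303 lacking DBF20, one or three C-terminal miniAID repeats on another mitotic-exit allele, dbf2-2, are lethal with no induction. Those cells mainly suffer from releasing too little Cdc14 phosphatase from the nucleolus. The dominant allele CDC14-TAB6-1, which loosens Cdc14 anchoring, restores their growth. The lethality has not been established for cdc15-2, but if it carries over, an empty plate would look like a failed transformation.

1. Make a diploid homozygous for cdc15-2 and heterozygous for CDC14-TAB6-1, retaining GAL1-OsTIR1.
2. Tag one cdc15-2 copy and confirm it by sequencing.
3. Sporulate and dissect tetrads on glucose at 25°C. Untagged siblings are your viability controls.
4. Genotype living spores and deduce what the dead ones carried.
5. If tagged spores grow well with normal CDC14, also at 28°C in uninduced medium, leave CDC14-TAB6-1 out. If only those with CDC14-TAB6-1 grow, retain it in the strain and all controls, since it deregulates Cdc14.
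6. Spot tagged cells carrying GAL1-OsTIR1 beside matched untagged cells on glucose and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Only tagged cells on galactose plus auxin should fail.
7. Choose your measurement time by western blot, as growth can stop before the protein is gone.

**Comment:** How much can I count on that CDC14 allele, and what if it doesn't do the job?

**Reply:** It works for tagged dbf2-2 in W303 dbf20Δ, where the three-repeat strain still stops proliferating on induction. For yours, it is only the first rescue to try. Use it if your spores need it and induction still stops them. If they die regardless, or keep growing when induced, switch to another tag position, allele or depletion method.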